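Visual masking is used to compare how quickly people judge shape and meaning. If one judgement groups the least visible items together, it scores higher, probably because an apparently empty display suggests the answer. The advantage is then mistaken for better processing.

Fluorescence anisotropy measures protein through a probe's slowed rotation on binding. Nucleic acids in cell extracts also raise the signal, probably by increasing viscosity. With either method, a high scorer may merely be rich in something incidental.

**Worked case**

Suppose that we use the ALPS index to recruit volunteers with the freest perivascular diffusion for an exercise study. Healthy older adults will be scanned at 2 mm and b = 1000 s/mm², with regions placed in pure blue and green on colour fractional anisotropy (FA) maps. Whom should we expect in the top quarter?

Selecting on a composite signal selects for all its ingredients. Left–right axons take the place of visibility and nucleic acids, so the top quarter will include people chosen partly for their wiring. In a simple model, a 10% share of such fibres in one region, with diffusion four times faster along them than across, turns 1.40 into 1.53. That volunteer displaces one whose true index is 1.50.

Crossings inflate ALPS while leaving colour pure and FA normal. Before ranking anyone, black out the colour map where λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8. Verify the cutoff on pilot scans, then place 2 × 2 voxel regions in the remaining bands. Treat the ranking as provisional, since small or shallow crossings escape the mask.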